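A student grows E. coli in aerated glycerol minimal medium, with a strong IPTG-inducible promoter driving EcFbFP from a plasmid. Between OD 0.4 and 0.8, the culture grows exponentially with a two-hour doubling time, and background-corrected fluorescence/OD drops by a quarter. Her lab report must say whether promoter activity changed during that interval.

**1. Most people would first read the drop as the promoter turning down. Why is that unsafe?**

Under strong expression in minimal medium, particularly with glycerol, EcFbFP signal per biomass can sink even though transcription is constant. Breakdown of the protein explains part of this. Insufficient flavin may contribute, but that has not been established.

**2. What can she calculate from her existing readings?**

Call the corrected ratio c, the slope of ln(c) against time s, and the growth rate μ. Here μ = ln(2)/2 ≈ 0.35 per hour and s = ln(0.75)/2 ≈ −0.14 per hour. Net fluorescence production, c(μ + s), is about 0.2c per hour. Production therefore continues but lags dilution. The arithmetic cannot say whether the promoter is responsible.

**3. Which experiment would decide?**

She should repeat the run with iLOV, the preferred flavin reporter, alongside a GFP benchmark, matching promoter, plasmid, strain, medium, IPTG and aeration. A decline in GFP too would support a promoter change. Flat GFP and iLOV curves would point to EcFbFP itself.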